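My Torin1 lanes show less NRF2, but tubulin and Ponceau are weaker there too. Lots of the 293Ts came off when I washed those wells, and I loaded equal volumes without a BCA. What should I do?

Repeat it with a gentler harvest and equal protein loading. Those lanes are underloaded, so you can't yet say whether Torin1 lowered NRF2. Cell loss during the wash is the likeliest cause, and Torin1 also reduces protein per well by slowing growth and translation, especially overnight.

If you have lysate left, run a BCA and reload equal amounts, around 20 to 30 µg. If it's already in reducing sample buffer, use a compatible assay or adjust volumes from the Ponceau lane totals. Normalising the existing NRF2 bands to Ponceau gives a rough preview, but the cells that stayed attached may not represent the whole well.

For the repeat, I'd make these changes:

- Coat the wells with poly-D-lysine and treat at about 60 to 70% confluence, since dense 293Ts lift off in sheets. Add the drug in a small volume rather than changing the medium.
- Skip washing on the plate. Pipette the cells off in their medium, spin cold at 500 g for 3 minutes, rinse the pellet once in cold PBS and lyse with protease and phosphatase inhibitors. The rinse removes serum that would inflate the BCA.
- Work quickly and treat every well alike, because basal NRF2 has a half-life of only about 20 minutes.
- Try 100 to 250 nM Torin1 for 2 to 4 hours with matched DMSO, and confirm inhibition with phospho-S6K or phospho-4E-BP1.
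- Include a lane treated with 10 µM MG-132 for 4 hours to identify NRF2, which runs at about 100 kDa near nonspecific bands.

Look at the wells before harvesting. If cells are already floating, check viability with trypan blue and reduce the dose or time.

The difference may disappear with equal loading. Despite NRF2's short half-life, a few hours of Torin1 can leave its drug-induced accumulation intact in 293Ts. That may not hold everywhere, so if you use an activator, compare induction with and without Torin1.

If NRF2 is still lower relative to total protein across three independent experiments, believe the drop, but check it with a second active-site inhibitor such as AZD8055 before attributing it to mTOR. Blotting another short-lived protein, such as c-Myc, will help show whether the effect extends beyond NRF2.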